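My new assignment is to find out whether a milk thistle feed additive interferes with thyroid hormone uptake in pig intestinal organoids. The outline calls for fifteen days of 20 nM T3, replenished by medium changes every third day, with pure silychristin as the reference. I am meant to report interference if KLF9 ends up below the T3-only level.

That rule might miss even my reference, since prolonged silychristin raises T3-responsive transcripts in similarly fed brain organoids. Perhaps controls run short of T3 between feeds, or perhaps other transporters keep admitting it. Pig gut may differ, so I will check.

I'll run T3 alone, with additive and with silychristin, plus cell-free wells, and measure medium T3 72 hours after the last full change, alongside viability and KLF9. If healthy treated cultures remove less T3 without KLF9 falling, I'll score by hormone loss and flag the additive, if it does so, for interfering with uptake or breakdown.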